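Under the electron microscope, every particle in a bacteriophage stock may show the same head and stubby tail. The stock can nevertheless contain two different phages, even after density banding, because neither method distinguishes particles of similar shape and density. Sequencing reveals the two genomes.

On blots of mouse brain, an antibody against amyloid can light up a band near 55 kDa, possibly by binding the unrelated protein tau. An amyloid cluster is expected at 56 kDa, so the stray signal could be counted as amyloid. Both examples show how things that measure alike get reported under one name.

Exercise.

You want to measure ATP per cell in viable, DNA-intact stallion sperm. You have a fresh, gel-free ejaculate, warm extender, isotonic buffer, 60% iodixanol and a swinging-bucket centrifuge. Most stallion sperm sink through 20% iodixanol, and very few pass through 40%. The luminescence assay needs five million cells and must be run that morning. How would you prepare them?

Solution. The figures invite you to collect between 20% and 40%, but a window that admits nearly everything says little about what any cell is. Like the second phage or the stray blot signal, damaged sperm would pass under the expected name. Dead cells would add to the count while supplying little ATP, making healthy sperm seem short of energy.

Unlike the phages, these populations can be told apart by density, provided the cut is well placed. Its position has to be learned: dead and fragmented sperm float on 40%, but sink through 30% (1.163 g/ml), on which good sperm float.

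Mix stock with buffer 2:1 for a 40% cushion and 1:2 for a 20% overlay. Extend the semen 1:1, then mix it 1:1 with stock to reach 30%. Layer 2 ml each of cushion, semen mixture and overlay. After 20 minutes at 1,000 × g at room temperature, remove the surface band and assay the 20%/30% interface, leaving the cushion band behind.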